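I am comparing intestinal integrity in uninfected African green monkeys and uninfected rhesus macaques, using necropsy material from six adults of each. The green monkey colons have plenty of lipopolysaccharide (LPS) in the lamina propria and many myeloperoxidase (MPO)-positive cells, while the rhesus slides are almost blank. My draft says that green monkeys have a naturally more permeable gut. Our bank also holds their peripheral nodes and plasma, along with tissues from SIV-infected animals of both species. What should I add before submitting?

Hold that claim for now. Your pattern is expected in healthy green monkeys with a sound barrier. Local staining also reflects uptake, retention and resident cells, so it cannot rank permeability across species.

First, treat your results as two separate baselines. Score LPS and MPO as 100 × positive area / tissue area over 9–12 fields at 200×, and compare banked infected animals only with their own species. Expect chronically infected rhesus to rise, providing a positive control, and green monkeys to stay level.

Next, look for actual breaks. On claudin-3 sections, trace three or four stitched stretches at 100× and report the percentage of epithelial length that is damaged.

Then look for escape. Stain colon and axillary node for both LPS and E. coli, and assay matched plasma for LPS, soluble CD14 and intestinal fatty acid-binding protein.

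If the epithelium is continuous, the nodes are nearly empty and the plasma agrees, write that the LPS is locally contained. Evidence for the species difference is thin, so check diet records and staining batches as well.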